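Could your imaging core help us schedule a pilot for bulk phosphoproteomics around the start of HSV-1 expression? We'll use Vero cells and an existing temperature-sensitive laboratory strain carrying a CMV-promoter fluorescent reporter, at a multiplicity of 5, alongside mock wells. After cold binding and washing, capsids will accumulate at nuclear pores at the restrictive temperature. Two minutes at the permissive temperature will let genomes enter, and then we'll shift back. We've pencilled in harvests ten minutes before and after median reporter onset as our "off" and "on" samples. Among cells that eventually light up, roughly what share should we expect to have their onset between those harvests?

What would put most onsets inside a twenty minute window? Genomes would have to enter together, and every cell would then need nearly the same time to become visibly fluorescent.

Is entry well synchronised? Probably. Cold binding and accumulation at the pores remove much of the variation in attachment and transport. Shifting back should limit late release. Slow warming could reduce how many genomes enter, but that mainly changes how many cells light up at all.

Does synchronous entry mean synchronous expression? I see nothing here that ensures it. Each genome must decompact, meet host repressors and recruit transcription machinery. Even a strong CMV promoter fires in bursts. Cells also differ in cycle stage and biosynthetic capacity. Would a multiplicity of 5 average this out? I doubt it. The dose per cell varies, and a two minute pulse may release only some docked genomes. Fluorophore maturation adds a lag, and weakly expressing cells cross the detection threshold later. Mock wells reveal none of this.

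How wide might the spread be? I expect hours, although that is a judgement. For a roughly bell-shaped distribution with a standard deviation of one hour, the central twenty minutes holds about 13% of onsets. With two hours, it holds about 7%. Capturing even two thirds would need a standard deviation near ten minutes, which seems implausibly tight.

What would the lysates contain? Among eventual responders, about 45% would already be positive in the early sample and about 55% in the late one. Many dark cells would already be transcribing. That is very little contrast for bulk phosphoproteomics.

I would expect roughly one in ten, and I am fairly confident it will be a small minority. Schedule a single-cell time-lapse under these exact temperature shifts first. Then place the harvests before the earliest onsets and near the plateau, probably hours apart, each with its time-matched mock.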